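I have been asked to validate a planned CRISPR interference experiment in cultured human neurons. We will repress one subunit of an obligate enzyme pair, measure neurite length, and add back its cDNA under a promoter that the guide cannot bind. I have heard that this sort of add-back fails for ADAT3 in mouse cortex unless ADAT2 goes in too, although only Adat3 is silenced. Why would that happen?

The mouse defect really is on-target: ADAT3 alone leaves migration impaired, and the pair restores it. My strongest suspicion is that the added ADAT3 has too little ADAT2 to pair with. Conceivably lone ADAT3 clumps or decays, or silencing drags ADAT2 down too. My human neurons could have partner to spare, so I need to check, and that costs one plasmid. I will compare repression plus empty vector, target, partner and both against a non-targeting guide, and I will not blame the guide merely because the target alone fails.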